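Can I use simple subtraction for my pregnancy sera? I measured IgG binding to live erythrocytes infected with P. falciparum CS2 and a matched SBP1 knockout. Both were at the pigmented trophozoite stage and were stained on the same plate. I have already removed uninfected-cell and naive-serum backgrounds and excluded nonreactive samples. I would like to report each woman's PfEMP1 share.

Yes, calculate (parental − knockout)/parental for each serum.

Subtraction becomes misleading when the comparator is a var promoter knock-down, which appears to carry enough surface PfEMP1 to roughly double the apparent response to other antigens. That is when mild trypsin helps. Your comparator lacks SBP1, which PfEMP1 needs to reach the surface, so you already have the preferred baseline and can proceed with your existing data.

Describe knockout/parental as the pooled share of other targets, and mention that SBP1 deletion might affect some of those too.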